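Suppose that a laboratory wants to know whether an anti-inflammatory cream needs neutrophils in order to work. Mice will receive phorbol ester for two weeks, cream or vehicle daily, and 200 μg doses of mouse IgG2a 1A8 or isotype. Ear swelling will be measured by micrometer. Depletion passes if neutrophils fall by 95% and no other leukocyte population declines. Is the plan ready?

The acceptance rule sets a floor for the other cells but no ceiling. Such a rule lets an exchange of populations pass as a simple removal, so later treatments are tested against an unrecognized background.

Here the cream might reduce swelling in depleted mice by acting on extra monocytes. It would be declared independent of neutrophils even if it ordinarily works largely through them. That consequence is hypothetical, but murinized 1A8 can produce an unexplained monocytosis in blood and skin alongside complete depletion.

The plan therefore needs a two-sided rule. Count neutrophils and monocytes per microliter during dosing and per ear at the endpoint, comparing each depleted group with its matching isotype group. Require monocytes neither to rise nor to fall materially. If they rise, repeat with another regimen, such as the less efficient rat 1A8, and confirm reduced tissue neutrophils and stable monocytes before judging the cream.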